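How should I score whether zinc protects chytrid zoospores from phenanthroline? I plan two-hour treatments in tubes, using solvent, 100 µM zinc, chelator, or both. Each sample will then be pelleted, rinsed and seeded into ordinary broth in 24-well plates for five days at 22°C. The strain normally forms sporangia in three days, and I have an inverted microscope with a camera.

People will warn you that zinc can itself be toxic, but your zinc-only tubes already cover that.

The natural score is covered area, and the subtler issue is that it reports survival only by way of growth. Readouts that rely on a later step lose real positives if something holds that step back. When zoospores are left sitting in phenanthroline, metal can keep them alive while they remain arrested, and area then misses the protection.

That requires chelator in the wells during the growth period. Yours is rinsed away before seeding, and survivors get five days in ordinary broth to show themselves.

So use area in the normal way. Seed duplicate wells from at least three harvests, photograph on day 5 with fixed settings, and take protection as the area fraction for the combined treatment minus that for chelator alone.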